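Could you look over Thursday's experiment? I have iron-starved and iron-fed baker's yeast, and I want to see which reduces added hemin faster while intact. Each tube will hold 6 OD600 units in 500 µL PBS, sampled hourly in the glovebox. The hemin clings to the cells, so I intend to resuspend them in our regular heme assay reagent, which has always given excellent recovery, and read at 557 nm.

Your regular reagent would touch whole cells, and it probably contains 40% pyridine. At that strength, ferrous signal keeps accumulating after sampling, presumably from membrane damage, so both cultures could appear more active than they are.

For Thursday, prepare deoxygenated 10% pyridine in 0.2 M NaOH. The alkali can stay, since readings hold fairly well at 10–20% pyridine. Allow each pellet 1–2 minutes in 600 µL, spin straight away, and draw off the supernatant. Make only this cell-free portion up to 20% pyridine. Cap it inside the glovebox, confirm repeat readings agree, and divide corrected A557 by its value after dithionite.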